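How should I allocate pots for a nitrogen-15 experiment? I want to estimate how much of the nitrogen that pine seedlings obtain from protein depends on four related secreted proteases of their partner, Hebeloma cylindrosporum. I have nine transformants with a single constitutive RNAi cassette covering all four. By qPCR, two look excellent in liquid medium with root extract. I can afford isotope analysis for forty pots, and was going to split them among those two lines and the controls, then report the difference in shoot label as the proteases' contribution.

Measure all four transcripts in colonized pine roots, across all nine lines, before you allocate any pots. Your isotope difference can only reflect genes that are silenced on the seedling. Root extract does not reliably stand in for a root, and a gene suppressed in it may return to normal or rise above wild type in the plant, even with a constitutive cassette. You could then badly underestimate the family's contribution, however many pots you used.

1. Follow wild type through time in your pot system with unlabelled protein. Pick an early and an established stage that together catch the induction of every protease.
2. Inoculate seedlings with each candidate, wild type and an empty-vector strain, allowing at least three biological replicates per stage. Keep liquid cultures just for comparison and for spotting poor growers.
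3. Assay the four targets individually, along with any untargeted paralogs. Use primers outside the cassette's fragments and stable reference genes whose primers do not amplify pine.
4. Compute ΔCq = target Cq − mean reference Cq, then ΔΔCq = line ΔCq − wild-type ΔCq, both from roots at the same stage. With efficiencies around 100%, the fraction remaining is 2^(−ΔΔCq).
5. Select on those root values, gene by gene, paying attention to the abundant transcripts. Do not average the four.
6. Divide your pots among the controls and, ideally, three independent lines that pass. Recheck expression during labelling, measure total protease activity if feasible, and require the lines to agree. Any remaining activity means the isotope difference reflects only a partial loss of function.

Lines sharing a construct may all fail at the same gene. In that case, rebuild the cassette or report an effect of only the proteases that stayed down.

This behaviour is known from a few pathogenic fungi, and how often mutualists show it is uncertain. Comparing your root and flask values will settle it for your lines.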